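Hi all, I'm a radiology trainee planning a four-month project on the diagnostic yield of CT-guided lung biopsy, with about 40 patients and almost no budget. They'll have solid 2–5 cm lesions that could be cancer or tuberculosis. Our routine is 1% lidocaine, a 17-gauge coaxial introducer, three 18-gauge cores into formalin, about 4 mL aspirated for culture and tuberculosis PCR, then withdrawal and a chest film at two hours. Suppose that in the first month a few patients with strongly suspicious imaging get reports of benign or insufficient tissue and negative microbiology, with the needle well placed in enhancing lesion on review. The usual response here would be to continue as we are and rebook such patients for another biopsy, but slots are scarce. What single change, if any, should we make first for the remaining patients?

My first thought would be targeting, but your review puts the needle in enhancing lesion, which argues against a miss or sampling only necrosis. Three 18-gauge cores are a reasonable sample, and more passes could add bleeding risk while sampling much the same spot. Some of these lesions may truly be benign, but insufficient or nonspecific tissue cannot establish that. A pathologist in the room could help, though probably not on your budget.

Could tuberculosis be getting missed? Lidocaine can inhibit bacterial growth, but it should mostly stay in the chest wall and would not readily explain negative PCR as well. A fresh core for culture might help with scanty organisms, but it costs a core or another pass, and you haven't described granulomas that would point that way.

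That leaves me looking at where the material goes. Only the cores are examined for cancer, while the whole aspirate goes to microbiology. Calling the procedure negative therefore assumes that the aspirate held no tumor cells, and nobody has looked. Cores can fragment or capture mostly fibrosis and inflammation, while suction can collect loose malignant cells from the same lesion. Your aspirate may be largely blood, so I can't promise it will rescue these cases, but checking needs no extra puncture or scanner slot. It also gives you a paired comparison in every patient, which is much more informative with about 40 people than comparing successive months.

I would split the aspirate you already take and send part for cytology, with a cell block if affordable, recording how often it adds a diagnosis. I am fairly confident that this is the best first change, though unsure how large the gain will be. Agree the split with microbiology so that culture and PCR keep enough unfixed material, and still rebook anyone whose suspicious imaging remains unexplained.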